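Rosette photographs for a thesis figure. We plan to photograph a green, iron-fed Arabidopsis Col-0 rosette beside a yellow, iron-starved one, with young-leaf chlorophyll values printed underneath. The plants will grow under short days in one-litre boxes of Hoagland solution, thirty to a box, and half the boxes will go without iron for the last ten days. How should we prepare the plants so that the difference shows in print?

1. Limit each litre to between three and ten plants, giving each at least 100 ml. Crowded plants stay greener without iron, so thirty per box would weaken the contrast.
2. Omit only iron, leaving manganese and zinc at full strength. Their accumulation causes part of the yellowing, and diluting both relieves it.
3. Give the iron-fed boxes the same plant number and renewal schedule, so that the pictured rosettes differ only in iron supply.
4. Photograph from above on day ten, to show the young leaves where yellowing develops.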